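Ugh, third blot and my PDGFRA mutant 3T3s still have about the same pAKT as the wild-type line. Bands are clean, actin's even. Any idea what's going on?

My best bet, if you aren't already starving them, is that serum is masking the difference. It supplies PDGF and IGF, and 3T3s have their own PDGF receptors. Wash twice, leave overnight in 0.1 to 0.5% serum, and harvest both lines at about 70% confluence.

Run each with and without PDGF-AA (25 ng/ml, 10 minutes), alongside empty vector and ideally D842V as a positive control. Lyse on ice with fresh phosphatase inhibitors, then blot for phospho and total PDGFRA, AKT and ERK. The unstimulated lanes matter most.

- If the lines now separate, serum was the problem.
- If total PDGFRA is lower in the mutant, normalise phosphoreceptor to total and consider sorting matched pools. Active mutants can turn over faster, which actin won't reveal.
- If pPDGFRA is up but pAKT stays flat, feedback may be damping AKT. Try pSTAT3 or pSTAT5, and use receptor phosphorylation as your main readout.
- If both lines sit well above empty vector, overexpression is probably activating the wild type, so make lower-expressing pools.

If they still match, sequence the insert from the cells and try 1 to 10 ng/ml ligand to look for hypersensitivity. If that and a focus formation assay are negative while D842V works, your variant may simply not be activating.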